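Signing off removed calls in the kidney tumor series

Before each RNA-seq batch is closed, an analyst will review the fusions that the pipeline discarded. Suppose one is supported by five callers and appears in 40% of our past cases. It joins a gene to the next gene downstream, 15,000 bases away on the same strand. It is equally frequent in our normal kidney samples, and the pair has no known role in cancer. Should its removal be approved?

1. Check the pair against the known pathogenic fusions. Frequency filtering can delete a real driver even when several callers agree, so listed pairs with at least two callers are exempt. This pair has no cancer role and does not qualify.

2. Look at the normal samples. This transcript is just as common in healthy kidney, so it is not specific to the tumors. That evidence carries the most weight, because it is independent of the tumor call table.

3. Look at the gene positions. Transcription can continue from one gene into its downstream neighbor, producing a joined RNA without any rearrangement. These genes share a strand and lie well within the 200,000-base limit, as expected for ordinary read-through.

4. Do not restore the call because of its five votes. Callers can agree on a read-through transcript, and their agreement says nothing about whether it drives a cancer.

5. Record the call as read-through, leave the filters as they are, and approve its removal.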